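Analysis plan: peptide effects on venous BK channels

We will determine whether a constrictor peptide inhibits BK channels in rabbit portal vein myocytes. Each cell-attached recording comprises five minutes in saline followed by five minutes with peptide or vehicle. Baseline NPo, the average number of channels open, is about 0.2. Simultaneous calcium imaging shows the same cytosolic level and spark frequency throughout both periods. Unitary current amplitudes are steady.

We will compare the two periods directly. Inhibition can be hidden when an agonist raises calcium, thereby stimulating BK channels, or when resting openings are too scarce to show a fall. Such cases call for elevating calcium with ionomycin beforehand. Here calcium is unchanged and baseline activity is ample, so that treatment is unnecessary.

For each patch, we will compute 1 − NPo(treatment)/NPo(baseline). We will report the difference between the peptide and vehicle groups with a confidence interval, accounting for cells from the same animal. The vehicle group controls for rundown.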